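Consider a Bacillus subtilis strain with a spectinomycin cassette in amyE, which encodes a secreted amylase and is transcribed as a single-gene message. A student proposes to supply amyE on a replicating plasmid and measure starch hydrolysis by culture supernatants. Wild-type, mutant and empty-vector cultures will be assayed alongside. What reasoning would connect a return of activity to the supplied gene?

Start from what produces the measurement. Starch disappears through the action of proteins in the supernatant, so a difference between strains can be assigned to one gene only when we know what else differs between them.

First, list what an insertion can remove. It removes the product of the interrupted gene. In an operon, it can also remove the products of later genes on the same transcript.

Second, list what the plasmid can restore. It supplies the interrupted gene's product. Where later genes were silenced, it can also bring back a downstream protein, as is known for Cel48F with one cipC insertion and one plasmid in Clostridium cellulolyticum.

Third, take the difference between the complemented and empty-vector strains. Vector backbone and antibiotic selection are common to both and cancel. What remains is the effect of the supplied protein together with any downstream protein that returned. With a polar insertion, that second contribution is why one must immunoblot the complemented strain before crediting the gene.

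Fourth, apply this to amyE. Its message contains no other gene. The cassette therefore has no later genes on that transcript to silence, and the plasmid has none to restore by any route. The second contribution drops out, and the usual comparison isolates the supplied gene.

The procedure follows directly.

1. Grow all four strains to the same stage in the same medium, with selection for those carrying plasmids.
2. Remove the cells and incubate equal volumes of supernatant with soluble starch for a fixed time.
3. Measure the remaining starch with iodine against a medium-only control, staying within the assay's linear range, and normalise the starch lost to culture density.
4. Confirm that the mutant and empty-vector strains both show the defect, then compare the complemented strain with them and with the wild type.

No downstream blot or additional allele is needed. If activity returns with the amyE plasmid and stays low with empty vector, credit amyE.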